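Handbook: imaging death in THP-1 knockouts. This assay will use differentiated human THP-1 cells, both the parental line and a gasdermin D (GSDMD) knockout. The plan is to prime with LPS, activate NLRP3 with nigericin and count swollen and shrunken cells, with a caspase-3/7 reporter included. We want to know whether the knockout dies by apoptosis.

Nigericin can swell GSDMD-deficient mouse marrow-derived macrophages even while their apoptotic caspases are active. Results differ between labs, and human cells need their own check.

1. Film both lines with nigericin and with 5 mM ATP, which shrinks those mouse cells.
2. Include ATP plus an NLRP3 inhibitor, because ATP can cause blebbing without NLRP3.
3. Time the reporter against propidium iodide entry as supporting evidence, since pyroptotic cells also turn positive.
4. If reporter-positive knockouts swell with nigericin but shrink with ATP, and the inhibitor prevents lasting fragmentation, score shape with ATP.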